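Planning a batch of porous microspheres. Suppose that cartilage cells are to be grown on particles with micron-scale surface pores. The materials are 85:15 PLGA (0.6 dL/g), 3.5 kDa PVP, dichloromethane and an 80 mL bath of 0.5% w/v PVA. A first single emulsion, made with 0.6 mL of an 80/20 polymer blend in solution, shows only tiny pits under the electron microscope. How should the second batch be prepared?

First calculate the oil volume as 2% of the bath: 0.02 × 80 mL = 1.6 mL, nearly three times the original amount. Pore size passes through a narrow maximum as oil is added. For this blend, pores are submicron near 1% v/v, reach the micron scale at 2–2.5%, and dwindle again by 3%.

Solubility alone is a misleading guide. The bath saturates at roughly 1–1.5% dichloromethane, so a recipe designed to stay unsaturated falls short of the maximum. One untested explanation is that PVP domains need some time to grow, although too long a delay lets PVP escape.

Dissolve 256 mg of PLGA and 64 mg of PVP to make 1.6 mL. Inject this into the bath and homogenize at 10,000–13,000 rpm for one minute. After overnight evaporation at room temperature, freeze-dry and wash. Examine several particles by SEM and look for residual PVP by FTIR.

The optimum is not widely established. Locate it locally with 1.2, 1.6, 2.0 and 2.4 mL before altering other variables, and do not assume it applies to other solvents, porogens or double emulsions.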